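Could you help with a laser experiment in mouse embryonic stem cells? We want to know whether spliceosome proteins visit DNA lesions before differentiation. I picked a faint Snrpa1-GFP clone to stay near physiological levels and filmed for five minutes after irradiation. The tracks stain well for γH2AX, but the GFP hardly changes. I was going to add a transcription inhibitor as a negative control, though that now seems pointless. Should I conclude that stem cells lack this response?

Ordinarily a flat trace is read as no binding, and transcription inhibition as a way to weaken stripes. Both readings overlook supply: molecules occupied in splicing may be unable to reach lesions within minutes. Your inhibitor could actually produce a stripe by freeing them.

Give separate dishes vehicle, 50 μM DRB or 100 nM spliceostatin A for an hour, then irradiate identically. Also try roughly threefold higher expression. Stripes under all three interventions would suggest limited availability. This is unproven in your cells, so check that the drugs speed photobleaching recovery in undamaged nuclei.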